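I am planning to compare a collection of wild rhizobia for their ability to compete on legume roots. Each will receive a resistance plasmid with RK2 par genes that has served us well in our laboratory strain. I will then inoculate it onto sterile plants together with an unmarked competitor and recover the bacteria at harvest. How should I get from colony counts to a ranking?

Most people would rank by the resistant share of colonies. That penalises any isolate that sheds the vector, as a sizeable minority of wild strains can, however well it behaves in yours.

Measure retention in every isolate grown alone without antibiotic, after about 20 generations in culture and on roots at harvest. Transfer at least 100 nonselectively grown colonies to antibiotic agar. If virtually all from roots grow, rank as usual. Otherwise, genotype the mixture's sensitive colonies and add those belonging to the isolate to its count before ranking.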